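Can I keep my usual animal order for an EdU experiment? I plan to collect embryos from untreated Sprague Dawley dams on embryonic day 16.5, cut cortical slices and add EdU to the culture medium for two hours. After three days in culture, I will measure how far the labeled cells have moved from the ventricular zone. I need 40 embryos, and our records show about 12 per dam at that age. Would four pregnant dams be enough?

Yes, four is a reasonable order. At 12 embryos each, you can expect about 48, which leaves eight to spare.

EdU does change this calculation when it is injected into the pregnant rat. Sprague Dawley dams given more than 25 mg/kg deliver smaller litters, so someone who borrows the usual BrdU dose of about 50 mg/kg cannot rely on untreated breeding records. For that kind of birth dating, a single 25 mg/kg injection between embryonic days 12.5 and 17.5 largely preserves the number born.

Your EdU goes into the culture medium after the embryos have been collected. The dams never receive any, so it cannot affect how many embryos you find at dissection. Your records from untreated pregnancies describe exactly the animals you will be using.

Choose the concentration in the medium as you would for any slice culture, since a dose per kilogram of dam has no bearing on a dish. Provided eight spare embryos cover your normal dissection losses, go ahead with four confirmed pregnant dams.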